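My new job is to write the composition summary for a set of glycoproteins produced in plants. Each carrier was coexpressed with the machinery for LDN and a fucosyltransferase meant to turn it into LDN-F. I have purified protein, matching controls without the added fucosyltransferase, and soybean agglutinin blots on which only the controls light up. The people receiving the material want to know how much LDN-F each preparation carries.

What do those empty lanes tell me? Little accessible unfucosylated LDN remains. But GalNAc could be masked by fucose or missing altogether, and counting both as conversion would inflate LDN-F. Separating them is my main task.

First, I'll look up the enzymes. In Nicotiana benthamiana, hybrid pufferfish FucT9a tends to give limited LDN-F, substantial fucosylated terminal GlcNAc and some truncated glycans. Whether unextended GlcNAc gets fucosylated or GalNAc is removed later is unsettled. Schistosoma mansoni FucTD and FucTE should give mostly LDN-F without that side product. All three suppress lectin binding.

Second, I'll blot with anti-LDN-F, including the controls. Weak staining in a lectin-negative sample would send me looking for side products. Clear staining won't give me a proportion, since minor motifs can stain well.

Third, I'll release glycans with PNGase A and collect mass spectra before and after digesting with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together. Unfucosylated antennae come off. LDN-F and fucosylated GlcNAc both stay, so I need the 203 Da of GalNAc to tell them apart.

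Fourth, I'll assign peaks with the core in mind. For anthranilic acid labels in negative mode, m/z is about 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses. With core xylose and fucose, that puts fucosylated GlcNAc at 1657 and single LDN-F at 1860. A peak at 1714 could be LDN, two terminal GlcNAcs, or LDN-F without core fucose, and only the last should resist digestion.

Fifth, I'll divide each product's intensity by total glycan intensity after digestion. The controls must digest completely, and my ranking should agree with the antibody blot.

My summary will list fucosylated GlcNAc separately and warn that it could contribute to binding by fucose-recognizing receptors. Any sample without spectra gets a description and no ratio. My expectations rest on semiquantitative evidence from one carrier in one host, so each new combination needs measuring.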